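A strong polymer band in cellulose's infrared spectrum is easily misread as heavy grafting. When crosslinked polymer forms in dissolved cellulose, precipitation traps loose polymer particles, which survive washing and add to the band.

Similarly, the structural protein Gag, pelleted from culture fluid, is taken to represent non-infectious virus-like particles. Yet a mutant making no recognisable particles can pellet well, probably on membrane fragments. Both separations collect an impostor that the assay counts.

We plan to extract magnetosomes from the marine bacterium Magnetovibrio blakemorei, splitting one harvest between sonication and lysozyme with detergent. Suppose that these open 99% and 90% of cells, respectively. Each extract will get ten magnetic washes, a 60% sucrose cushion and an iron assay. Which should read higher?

Here too, whatever survives purification is credited to the product.

| Target | Separation | Possible impostor |
|---|---|---|
| Grafted polymer | Precipitation | Loose particles |
| Assembled Gag | Pelleting | Gag on fragments |
| Free magnetosomes | Magnet and cushion | Whole cells |

The lysozyme extract may therefore read higher despite releasing less.

Unlysed magnetotactic cells can survive both purification steps, and only 25–45% of their iron may be magnetite. At 90% lysis, with cells and crystals recovered equally, the calculated overestimate is roughly 25–45%. For this species that remains a suspicion. Count cells before and after lysis, and search the product by electron microscopy. Disrupt and rewash one aliquot, and only rewash another. If extra iron disappears along with cells, disrupt and purify the batch again before comparing yields.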